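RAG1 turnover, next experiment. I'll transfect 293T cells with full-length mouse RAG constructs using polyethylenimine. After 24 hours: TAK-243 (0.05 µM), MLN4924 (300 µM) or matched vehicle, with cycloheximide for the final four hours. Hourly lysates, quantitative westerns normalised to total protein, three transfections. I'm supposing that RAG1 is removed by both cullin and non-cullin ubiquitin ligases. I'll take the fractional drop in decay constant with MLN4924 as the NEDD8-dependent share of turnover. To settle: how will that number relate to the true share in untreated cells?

Your calculation needs the MLN4924 and vehicle cells to differ only in neddylation, so the dose matters. MLN4924 largely eliminates cullin neddylation at roughly 0.3 to 1 µM. Its selectivity is finite, and it inhibits the purified ubiquitin E1 at low micromolar concentrations. Cellular ATP competition and spare E1 capacity give some protection, but 300 µM is hundreds of times the usual dose, and substantial loss of ubiquitin activation is likely. That would slow the non-cullin route too, and matched vehicle cannot cancel it. For example, if the true share were 40% and the remaining turnover were halved, you would report 70%.

The reverse concern, TAK-243 blocking NEDD8 activation, is small at 0.05 µM, and that arm does not enter your calculation. However, this dose may inhibit ubiquitin activation only partly, so it is not a dependable ceiling. MLN4924 could even stabilise RAG1 more than TAK-243 does.

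Overexpression and cycloheximide could also shift the balance between ligases. Both are shared across arms, so they mainly limit extrapolation to endogenous RAG1, and there is no reason to expect them to offset the extra inhibition.

Your number will most likely overestimate the NEDD8-dependent share, moving towards the total ubiquitin-dependent share. Check whether 300 µM was meant to be 300 nM. Titrate about 0.1 to 3 µM with a short pretreatment, and use the lowest dose that removes neddylated cullins while preserving ubiquitin-charged E2 on a non-reducing blot. Around 1 µM TAK-243 would be a better control for full ubiquitin blockade.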